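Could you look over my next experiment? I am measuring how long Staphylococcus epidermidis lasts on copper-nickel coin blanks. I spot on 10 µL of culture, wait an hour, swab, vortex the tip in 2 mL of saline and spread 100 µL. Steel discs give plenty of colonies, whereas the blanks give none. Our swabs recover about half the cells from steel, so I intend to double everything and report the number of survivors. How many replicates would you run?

Before adding replicates, add contact plates. Your recovery of one half belongs to steel. From copper, gel pressed onto the surface often grows 100–1,000 times more colonies than a swab does. It seems that damaged cells can mend on the gel but cannot withstand rubbing and vortexing, so your blanks may still hold recoverable bacteria.

Prepare four groups, with each metal sampled by each method, and use every disc only once. Five discs per group is a reasonable pilot. Match the area, waiting time, medium and incubation, and choose inocula that leave the contact plates countable. Plate the whole 2 mL, by filtration if necessary, since you currently examine only a twentieth.

For each metal, work out G = mean log10(contact count) − mean log10(swab count). Subtract the steel G from the alloy G to isolate the copper effect. If the swabs stay empty, substitute the detection limit and call the gap a minimum.

Report survivors by method, leading with contact counts. I can't predict the gap for your strain and alloy, as the evidence covers few of either.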